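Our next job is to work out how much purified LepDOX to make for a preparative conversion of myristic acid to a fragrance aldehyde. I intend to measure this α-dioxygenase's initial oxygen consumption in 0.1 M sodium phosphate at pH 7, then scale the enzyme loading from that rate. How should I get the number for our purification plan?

Measure the rate in 0.1 M Tris–HCl at pH 7. Purified LepDOX is much less active in 0.1 M sodium phosphate at the same pH, so your plan would inflate the amount of enzyme you need. Verify the reaction pH, because Tris buffers weakly there.

Record initial oxygen uptake at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Divide your desired initial rate, in µmol per minute, by the specific activity, in µmol per minute per milligram. Plan the purification around that starting estimate from Tris.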